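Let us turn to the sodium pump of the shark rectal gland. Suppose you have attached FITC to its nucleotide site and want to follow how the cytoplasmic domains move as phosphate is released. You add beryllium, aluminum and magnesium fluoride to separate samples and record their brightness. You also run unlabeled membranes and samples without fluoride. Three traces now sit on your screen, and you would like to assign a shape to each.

Set the aluminum trace aside. Aluminum fluoride can quench FITC nonspecifically, overwhelming real changes of several percent. Both controls miss this, since neither brings dye and complex together. Instead, make true E2P with magnesium and phosphate, and compare the sign and size of its percentage change with those for beryllium and magnesium fluoride. Study the aluminum state structurally. This warning comes from the gastric pump, so test your shark enzyme: add the complete, fully inhibiting mixture to free dye and denatured labeled membranes at steady pH. Any response means interference.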